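The fluorescent protein pHluorin2 is used to report damage to bacterial membranes through the ratio of two spectral peaks. Acidic, lactate-rich culture fluid can abolish both peaks by an unknown mechanism, so a sample containing a good antimicrobial may score as inactive.

The dye TPPS changes colour when a protein removes its cadmium. Yet protein can also capture the freed dye and shift its colour back, hiding the reaction. The chemistries differ, but in each case the material under test spoils its own readout.

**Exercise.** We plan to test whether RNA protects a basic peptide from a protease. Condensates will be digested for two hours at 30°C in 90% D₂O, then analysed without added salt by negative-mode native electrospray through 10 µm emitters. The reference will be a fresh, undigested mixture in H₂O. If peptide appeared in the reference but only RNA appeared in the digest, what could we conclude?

**Solution.** The sample and reference reach the detector in different liquids. Whenever that happens, a loss of responsiveness can pass for a loss of substance.

D₂O here acts as the spoiler, like the culture fluid or the dye-binding protein, and the peptide peak is the readout. D₂O alone can make that peak vanish in negative mode, probably through heavy sodium adduction, while RNA persists. Fully protected peptide could look fully digested, so we could conclude nothing about protection.

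Run protease-free mixtures in both solvents, matching concentration and emitter size and recording both polarities. Solvent suppression should appear as a much greater negative-mode loss with additional sodium adducts. Then repeat the digestion in H₂O. If D₂O is essential, use 1 µm emitters, ammonium acetate or in-source activation, and require visible peptide in the undigested D₂O control.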